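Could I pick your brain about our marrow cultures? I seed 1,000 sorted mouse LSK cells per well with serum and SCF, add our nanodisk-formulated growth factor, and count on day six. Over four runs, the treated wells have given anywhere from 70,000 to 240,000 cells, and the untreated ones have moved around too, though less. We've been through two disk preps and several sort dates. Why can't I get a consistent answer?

My best bet is variation in the starting cells, since your untreated wells move too. Small differences in sort gates, mice or seeding grow large over six days. Disk potency comes next, followed by serum or SCF lots and crowding in your best wells. Empty apoA-I/phospholipid disks can themselves expand LSK cultures, so preps with different amounts of carrier per dose may also behave differently.

First, calculate treated over untreated for each run and label it by disk prep. Steady ratios implicate the cells or culture conditions, while ratios that track the prep implicate the disks.

Then test both preps on one sort, in triplicate at three doses matched for growth factor content, with buffer wells and empty disks matched to each prep's lipid and apoA-I dose as controls. Pool age- and sex-matched mice, check seeding, fix your reagent lots, avoid edge wells and feed on day three or four. If the preps differ, dose by activity over matched empty disks and keep one aliquoted batch.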